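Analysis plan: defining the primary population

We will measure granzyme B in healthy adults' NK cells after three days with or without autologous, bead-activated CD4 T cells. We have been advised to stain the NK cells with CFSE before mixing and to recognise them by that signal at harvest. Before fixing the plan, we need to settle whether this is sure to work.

For identifying NK cells, yes: given a pure starting preparation, the dye clearly separates them from T cells. Conventional CD3−CD4− gating would lose the roughly 5–40% that become CD3-positive, along with CD4-dim cells. Whether recovering them changes the granzyme B result remains open, since the advice rests on no comparison of activation readouts.

We will verify purity, label and wash before mixing. Events with CD4 at T cell intensity will be withheld as suspected doublets or contaminants. In both arms, we will analyse all remaining live, CFSE-positive singlets, whatever their CD3 staining.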